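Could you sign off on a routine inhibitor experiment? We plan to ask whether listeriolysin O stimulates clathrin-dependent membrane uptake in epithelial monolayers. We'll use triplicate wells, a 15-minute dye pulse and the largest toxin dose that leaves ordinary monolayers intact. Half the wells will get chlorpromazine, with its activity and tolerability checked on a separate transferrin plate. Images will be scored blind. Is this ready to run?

I'd look at the separate plate. It vouches for the drug in cells that face no other challenge, while your conclusion depends on cells facing two. When agents act on the same structure, passing two individual safety checks doesn't guarantee that the structure survives both. Any resulting damage can then distort the assay.

Your shared structure is the plasma membrane, and your assay counts dye inside it. Extra entry, perhaps by leakage or wound repair, could conceal inhibition and lead you to report clathrin independence. This is a real difficulty with the related toxin pneumolysin in glia, where chlorpromazine blocks uptake at a low toxin dose but increases cytotoxicity and fails at higher ones. The evidence is narrow, so I can't say that your monolayers will do likewise.

Add a pilot to find out. Make three twofold dilutions from your intended toxin dose, and at all four levels compare vehicle, chlorpromazine, toxin and the mixture. During the pulse, count propidium iodide-positive cells as a share of all cells. Proceed where the toxin still raises uptake, that share is below about 5%, and the mixture is no more damaging than toxin alone. If the drug sensitizes cells at every dose that stimulates uptake, choose another inhibitor.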